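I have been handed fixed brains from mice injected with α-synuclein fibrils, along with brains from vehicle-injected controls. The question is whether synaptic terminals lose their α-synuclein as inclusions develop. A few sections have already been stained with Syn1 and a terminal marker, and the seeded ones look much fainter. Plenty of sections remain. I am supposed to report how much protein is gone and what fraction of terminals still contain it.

These images arise from antibody binding, so brightness depends on both how much protein is present and whether its epitope is reachable. Syn1 binds residues 91–99, at the edge of the fibril core. Aggregation could hide that stretch and make an occupied terminal look vacant. Discarding pSer129-positive terminals would not rule this out.

What I need most, then, is a second antibody that binds far away, such as Syn9027 against residues 130–140. I will check both on knockout tissue if we have any.

From every animal I will stain two adjacent series, each with the terminal marker and one antibody, which avoids cross-detection of primaries from the same host. A third series gets pSer129 to confirm pathology, since it could compete with the C-terminal antibody.

I will segment on the marker alone, count terminal density in case terminals themselves are disappearing, and measure background-subtracted intensity in each. Each antibody gets a threshold from its own negative control, fixed across groups. After averaging within animals, I will calculate each antibody's positive fraction and percent intensity loss, 100 × (1 − seeded mean / control mean).

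Controls should give similar positive fractions with both, or I must suspect unequal sensitivity. I will also vary the thresholds, because moderate dimming can push many terminals under a cutoff. The antibodies may roughly agree on intensity while differing severalfold on the drop in positive terminals, so I will lead with intensity and give both estimates. A shared decline supports depletion. Extra loss with Syn1 alone is possible masking, and I will not call those terminals empty.

The evidence for masking is thin, and affinity could contribute, so I need this check in my own tissue. Truncation can also remove the C-terminal epitope, and any claim about solubility will require biochemical fractionation.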